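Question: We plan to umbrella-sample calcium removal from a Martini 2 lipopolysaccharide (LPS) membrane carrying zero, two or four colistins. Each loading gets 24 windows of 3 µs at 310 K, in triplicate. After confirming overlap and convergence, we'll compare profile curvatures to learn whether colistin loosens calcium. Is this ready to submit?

Best answer: You are removing something that helps organise its surroundings. Doing that can tip a material into another physical state, and an additive can move the tipping point. Matching windows then hold different states.

In Martini 2, calcium depletion can freeze LPS sugars, ions and water, and colistin brings this on at milder depletion. Your loaded profiles could be steeper for that reason, suggesting tighter binding even if colistin really loosens it. Three frozen replicas could agree beautifully.

So add a freezing check before comparing. For every window, make separate lateral density maps of calcium, LPS core and headgroup water, averaged over the final microsecond. Over that interval, compute lipid A phosphate root mean square fluctuations too. Sharp spots, with fluctuations below those of an unbiased, peptide-free membrane, mark freezing. Compare curvatures only where all three loadings stay mobile. If there is no such range, report that displacement and freezing cannot be separated.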